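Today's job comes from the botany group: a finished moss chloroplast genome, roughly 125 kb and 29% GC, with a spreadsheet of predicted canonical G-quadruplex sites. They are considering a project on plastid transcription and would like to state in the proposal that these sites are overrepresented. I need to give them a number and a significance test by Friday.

My first decision is how far a base may move during randomization. That 29% could conceal G-rich regions extending over kilobases, perhaps around the ribosomal RNA genes. Motifs come cheaply there, and spreading their guanines around the whole circle would manufacture an excess.

I will cut the sequence into 1-kb pieces, dinucleotide-shuffle each, and reconnect them in order before scanning both strands. After 1,000 rounds, p is (1 + rounds scoring at least the real count)/1,001. I will show the whole-circle result too, but “overrepresented” goes into the proposal only if the local test supports it.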